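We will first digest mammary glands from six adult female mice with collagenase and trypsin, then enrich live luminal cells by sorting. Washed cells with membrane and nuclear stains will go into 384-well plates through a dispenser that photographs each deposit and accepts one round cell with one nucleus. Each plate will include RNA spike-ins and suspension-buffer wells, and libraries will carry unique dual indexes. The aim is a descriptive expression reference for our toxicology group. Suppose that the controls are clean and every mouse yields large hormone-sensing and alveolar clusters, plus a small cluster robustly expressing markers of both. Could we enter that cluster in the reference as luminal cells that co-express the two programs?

Could two cells in one well explain the mixed profile? Incompletely dissociated epithelium might contain several percent pairs, enough to form a small cluster. Here, though, every deposit is photographed with membrane and nuclear stains. If five percent were pairs and imaging missed one in twenty, only 0.25 percent of wells would hold two cells, and at most about half of random pairs would combine the two types. That is roughly one well in eight hundred, a poor source for a recognizable cluster in every mouse.

What about a fragment of a neighbour, attached or swallowed, which would have no nucleus? Volume scales with diameter cubed, so a three-micron fragment on a twelve-micron cell adds under two percent. That could contribute a few very abundant milk transcripts, but hardly a robust second program. Supplying a quarter of the material would take a piece about eight microns across, which should visibly spoil the outline of one round cell.

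Could free RNA or misassigned reads do it? The cells are washed, and a nanolitre-scale droplet carries the same dissolved RNA whether or not it includes a cell. Clean buffer wells therefore put that contribution far below a cell's content. Unique dual indexes leave misassignment at a small fraction of a percent. Both effects would also spread faintly across many wells, rather than concentrate strongly in a few.

Might digestion itself switch on the second program? A few warm hours readily induce immediate early and heat shock genes, but acquiring another lineage's expression generally takes much longer. Nor is the result biologically strange, since the mouse luminal compartment includes hormone receptor-positive cells with progenitor features.

With clean controls and the same finding in all six animals, I am fairly confident that these are individual cells carrying both sets of transcripts. Yes, enter the cluster in the reference as luminal cells that co-express the hormone-sensing and alveolar programs.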